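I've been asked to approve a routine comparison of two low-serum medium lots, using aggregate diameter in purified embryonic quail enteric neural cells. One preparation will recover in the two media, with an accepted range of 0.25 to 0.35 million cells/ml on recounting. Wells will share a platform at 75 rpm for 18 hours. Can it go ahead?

Rotation speed can shift diameter, but the shared platform rules out a difference there. I also notice that starting concentrations may not be identical. When clusters draw on one limited pool, a denser start can produce more and smaller ones, perhaps because too many begin at once and later fail to fuse. That could make a sound medium lot look poor.

For these cells, though, the decline needs densities above about 0.5 million/ml. From roughly 0.17 to 0.5 million, diameters at 18 hours are indistinguishable. Our whole accepted range lies comfortably inside that interval, and it is checked after recovery, so the permitted variation should barely affect size.

I'll approve it as written. We'll settle the aggregates for five minutes, transfer the bottom 20 µl to a non-adhesive dish, and measure at least 50 per lot as usual.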